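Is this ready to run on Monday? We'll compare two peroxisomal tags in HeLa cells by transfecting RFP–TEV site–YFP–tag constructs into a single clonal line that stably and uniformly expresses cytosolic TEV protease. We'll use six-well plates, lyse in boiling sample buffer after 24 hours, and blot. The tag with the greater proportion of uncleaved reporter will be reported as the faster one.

Uneven protease dosage would be most reviewers' first thought, and your uniform line deals with it. I'd still hold off, because the plan relies on a membrane to part an enzyme from its substrate. A membrane that passes proteins in their folded, bound state may not part them at all, leaving the reaction free to finish inside.

That is probably what happens with this reporter in yeast, where blots can make very unequal tags look the same. Human peroxisomes import complexes too, so I suspect that you would underestimate import and risk reporting no difference. It needs checking in HeLa.

Seed glass-bottomed dishes as well, and make live imaging the main measurement. Only RFP that was still joined to the tag can enter, and subsequent cutting won't let it out. Segment peroxisomes on YFP and find B, their mean RFP intensity over the cytosol's, subtracting background from both. Estimate their fractional volume v from size and number in these cells, since the yeast value won't transfer. Calculate f = Bv/(Bv + 1 − v). If f clearly exceeds the blot's uncleaved proportion, cutting probably continues after import. Either way, use f to name the faster tag.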